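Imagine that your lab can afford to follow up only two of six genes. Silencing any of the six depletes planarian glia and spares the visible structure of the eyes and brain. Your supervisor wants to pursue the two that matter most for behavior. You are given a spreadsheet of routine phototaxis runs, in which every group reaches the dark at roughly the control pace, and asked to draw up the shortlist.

Ranking those numbers could discard your best candidates, because rested worms can conceal the cost of losing glia. First give every group a baseline run, then 20 minutes of nonstop shaking under a lamp, then an immediate second run. A quick jolt may reveal nothing, so sustain the stimulus at a level controls tolerate. With darkness scored high, calculate each knockdown's change minus the control change, and favor reliably negative values. Evidence for this approach is still sparse, so repeat your leading hits and check their glial depletion before committing the money.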